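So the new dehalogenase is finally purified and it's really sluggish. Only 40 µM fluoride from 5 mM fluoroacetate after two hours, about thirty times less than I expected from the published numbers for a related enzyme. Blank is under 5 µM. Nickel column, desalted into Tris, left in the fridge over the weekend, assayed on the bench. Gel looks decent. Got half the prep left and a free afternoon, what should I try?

My best bet is that it's simply slower, since thirtyfold differences between homologs are common. Assay conditions come next, then weekend damage.

Use the afternoon to compare pH 7, 8 and 9 at room temperature and 37 °C, plus the published conditions. Sample at 10, 30, 60 and 120 minutes, with matched blanks and fluoride standards. First spin the prep and remeasure its concentration, because a gel won't reveal aggregation. If you can measure chloride, try chloroacetate too, which it may prefer.

A big gain with warmth or pH points to conditions. Early flattening suggests instability, since you've used under 1% of the substrate. Slow, linear release suggests a slow or partly inactive enzyme, which a fresh prep assayed immediately would help distinguish. Flash-freeze the remainder in aliquots with 10% glycerol today.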